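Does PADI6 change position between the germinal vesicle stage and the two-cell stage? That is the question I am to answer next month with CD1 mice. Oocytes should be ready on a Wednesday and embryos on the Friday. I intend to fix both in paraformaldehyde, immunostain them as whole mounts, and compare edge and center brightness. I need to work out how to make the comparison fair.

My instinct is to save Wednesday's cells and put everything into primary on Friday night. That would be a mistake. Overnight primary produces an artificial PADI6 rim at both stages, and the oocytes can acquire one just by sitting in buffer. Even a short shared stain on Friday could leave me with rimmed oocytes and evenly filled embryos, which I might mistake for development.

Fairness therefore means the same short interval from fixation to antibody. On each collection day I will do the following.

1. I'll put fresh cells in 4% paraformaldehyde for half an hour and wash them.
2. I'll permeabilize for another half hour in 0.5% Triton X-100.
3. I'll pass them through three washes of five minutes in PBS plus 1% BSA and 0.5% normal goat serum.
4. I'll move them straight to primary for one hour at room temperature.
5. I'll wash, give secondary an hour at room temperature, wash again and mount.

Antibody lots, dilutions and microscope settings will stay constant across days.

The timing effect doesn't come out alike in every lab, so I want to see how it behaves in ours. Wednesday's batch will provide two extra groups, one kept overnight in buffer before its hour of primary and one kept overnight in primary. If they alone have rims, prompt staining is essential here. If nothing has a rim, either timetable serves for our oocytes.

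I expect the prompt samples to show PADI6 across the cytoplasm. Slightly brighter apical regions in the embryos could be genuine, given the denser lattices there. Before claiming any cortical enrichment, I'll look for it in paraffin sections, where antibody reaches the center directly, remembering that embedding could itself influence the picture.

I am blocking out both Wednesday and Friday and staining each stage on the day I fix it.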